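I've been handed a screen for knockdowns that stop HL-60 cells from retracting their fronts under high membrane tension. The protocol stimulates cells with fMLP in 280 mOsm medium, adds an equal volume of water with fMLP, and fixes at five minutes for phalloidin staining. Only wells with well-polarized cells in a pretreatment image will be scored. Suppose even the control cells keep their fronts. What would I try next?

Poor differentiation would be most people's first guess, but scoring only wells that polarize largely deals with that.

I'd look instead at the untested assumption that the treatment delivers what it is named for. A self-adjusting system can hide a moderate perturbation completely, so a missing response may mean that the trigger was never reached.

My controls could be accommodating the water, possibly through membrane reservoirs or volume control. Their fronts would then have no reason to retract. I might abandon a sound assay, or screen on with every knockdown looking resistant.

The next thing to change is therefore the dose. Stimulated HL-60 cells can ride out 140 mOsm with polarity and tether force intact, but lose polarity and gain tension at 70 mOsm. Other groups' results are mixed, so this needs testing in our line. To 50 µl wells I'd add 50, 100 or 150 µl of water, all with fMLP, and see where fronts disappear. In matching dishes I'd measure tether force on the same cells before and five minutes after, then screen at the least dilution that reproducibly increases it.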